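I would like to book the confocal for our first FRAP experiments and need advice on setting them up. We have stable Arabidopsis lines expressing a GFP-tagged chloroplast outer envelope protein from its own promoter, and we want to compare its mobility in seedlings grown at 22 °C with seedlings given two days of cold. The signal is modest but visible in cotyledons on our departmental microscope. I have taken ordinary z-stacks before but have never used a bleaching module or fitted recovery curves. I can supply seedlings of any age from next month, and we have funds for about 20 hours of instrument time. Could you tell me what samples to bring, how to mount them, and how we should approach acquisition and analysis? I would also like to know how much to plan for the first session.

Treat the first session as a three-hour pilot with facility staff, aiming for working settings and five to ten usable curves. That leaves four sessions of about four hours for independent batches.

1. Bring 7 to 10 day old seedlings from your best line, untransformed controls and a few cold-treated plants. Later, match the groups by developmental stage.
2. Mount a cotyledon in water under a No. 1.5 coverslip with tape spacers, replacing it after 20 to 30 minutes. Choose stationary chloroplasts near the surface.
3. Use a 63x water objective, low 488 nm power, detection at 500 to 550 nm and a pinhole of about 2 Airy units. Record chlorophyll to track movement. Image untransformed controls at the same settings, since autofluorescence can also outline chloroplasts in green and distort recovery curves. If they show a rim, use a lambda scan to confirm GFP in your line and choose a cleaner detection window.
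4. Take ten prebleach frames, then bleach about 1 µm of rim with a few full-power passes, aiming for a 50 to 70% drop. Avoid bleaching the whole plastid, which removes the pool that supplies recovery.
5. Start at two to four frames per second for a minute, extending until recovery plateaus.
6. Register the images, subtract background and divide the spot by the whole rim, normalizing to prebleach. Fit a single exponential for half-time and mobile fraction, using easyFRAP or similar.

Aim for 10 to 15 chloroplasts across several seedlings per condition per batch, treating batches as replicates.

Temperature itself changes diffusion, so measure both groups at 22 °C, promptly after mounting, to test acclimation. Measuring mobility in the cold requires a cooled stage.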